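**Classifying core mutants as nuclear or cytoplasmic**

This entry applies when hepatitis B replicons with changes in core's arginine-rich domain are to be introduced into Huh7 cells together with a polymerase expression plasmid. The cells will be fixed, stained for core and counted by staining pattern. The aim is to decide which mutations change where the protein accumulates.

Start the polymerase plasmid at less than 20% of the mutant plasmid's mass, and include wells where empty vector replaces it. High doses are reported to blunt nuclear accumulation in these cells, so maximizing replication risks making a nuclear mutant look unremarkable.

Measure wild type at the same dose and time point, with the same antibody. It can show considerable nuclear staining, particularly soon after transfection or when weakly expressed. Verify comparable core levels by Western blot.

If polymerase lowers the nuclear count, reduce it. Record a mutant as cytoplasmic only when its empty-vector wells agree.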